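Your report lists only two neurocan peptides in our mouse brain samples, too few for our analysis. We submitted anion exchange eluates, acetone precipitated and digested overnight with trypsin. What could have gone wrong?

My best bet is the missing chondroitinase step. Neurocan carries chondroitin sulfate chains that hinder trypsin, and anion exchange concentrates them along with other polyanions. Exchange the eluate into 50 mM Tris, 50 mM sodium acetate, pH 8, and add about 20 mU chondroitinase ABC per 100 µg protein for 3 hours at 37 °C. Then denature, reduce and alkylate, since the disulfide-bonded globular domains supply many of the useful peptides. Digest with Lys-C followed by trypsin, each at 1:50.

The next suspect is the acetone pellet, which carries salt and can redissolve poorly. A 30 kDa centrifugal filter avoids precipitation and handles the buffer exchange too.

Neurocan may also have been lost earlier. Much of it is cleaved in adult brain, and fragments with few chains can leave in the salt wash. To locate the loss, blot equal proportions of chondroitinase-treated input, flow-through, wash, eluate and redissolved pellet, ideally with antibodies against both ends. A strong signal in the redissolved pellet points to digestion.

Before preparing anything, check brevican and versican in the report. Poor coverage of all three suggests a preparation problem, while good coverage of those two suggests neurocan is scarce or selectively lost. If coverage stays low, request targeted PRM on three to five peptides, including the two already detected.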